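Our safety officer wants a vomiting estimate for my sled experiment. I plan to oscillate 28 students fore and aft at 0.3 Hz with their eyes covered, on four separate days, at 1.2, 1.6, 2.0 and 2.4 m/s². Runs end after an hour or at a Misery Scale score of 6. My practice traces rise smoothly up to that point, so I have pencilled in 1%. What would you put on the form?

Traces like yours arise when symptoms are sampled at intervals and logging ends at the cutoff. Someone can creep up to mild nausea, then retch within 30 seconds, and still leave a smooth trace.

Put down roughly one student in four retching or vomiting over the four days, which is about seven of your 28. For an individual run, plan on 6–25%, with consent and cleaning based on 25%. The evidence is limited and comes largely from sickness-prone young men, but 1% is probably several times too low. At your stronger settings, almost everybody will reach 6.

If the officer cannot accept that, halt as soon as anyone reports 5 or above, or choose 4 at a further cost in data. Explain that these are untested safeguards. Tell students to speak up the moment symptoms shift, and never let a plateau or model prediction earn extra sled time.

Then repeat your practice runs with logging continued through recovery. Count events by student and by run, and tighten the cutoff if needed. An event-free pilot of n students only bounds risk at about 3/n.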